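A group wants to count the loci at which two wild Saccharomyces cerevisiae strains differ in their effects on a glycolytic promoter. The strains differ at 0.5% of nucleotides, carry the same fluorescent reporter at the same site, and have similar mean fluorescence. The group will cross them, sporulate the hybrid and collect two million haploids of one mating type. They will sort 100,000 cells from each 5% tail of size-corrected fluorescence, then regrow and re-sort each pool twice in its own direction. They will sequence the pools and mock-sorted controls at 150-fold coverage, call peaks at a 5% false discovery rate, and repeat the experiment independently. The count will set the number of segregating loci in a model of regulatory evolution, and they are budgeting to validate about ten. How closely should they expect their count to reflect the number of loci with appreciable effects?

A divergence of 0.5% across a 12-megabase genome amounts to about 60,000 differences, or one every 200 bases. A glycolytic promoter responds to sugar sensing, metabolism and growth, so variants in many genes could affect it. Similar parental means do not imply that few do, because increasing and decreasing alleles can balance within each strain.

Sampling of cells is a small concern, since pools of 100,000 suffer little drift. Size correction removes an obvious confounder, mock sorting exposes alleles favoured simply by regrowth, and replication together with the false discovery threshold limits spurious peaks. At 150-fold coverage, the frequency difference between pools has a standard error near 0.06 at one marker, but averaging neighbouring markers reduces this, and three rounds of selection amplify modest effects. An isolated locus of appreciable effect should usually be found.

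Will the loci be isolated, though? These haploids come from a single meiosis, which leaves only a few crossovers on each chromosome. At roughly three kilobases per centimorgan, variants 30 kilobases apart are inherited together about nine times in ten. Selection therefore acts on the summed effect of long segments. Neighbouring alleles acting in the same direction merge into one peak, while those acting in opposite directions can cancel and leave none. Experiments disagree on whether such cancellation hides many loci. Further sorting adds no recombination, and an independent repeat will reproduce the same mergers and cancellations.

The loss depends on the very number being sought. If each locus obscures others within 50 kilobases on either side, ten randomly placed loci would seldom interfere, whereas among a hundred, more than half would have such a neighbour. The count thus flattens as the true number rises, and the model would be given too few loci with distorted effects. Validating ten peaks could show that those are real, but could not reveal what was missed.

The group should expect an undercount, possibly severalfold, and enter it in the model only as a lower bound. The direction of the bias is fairly certain, but this design cannot establish its size.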